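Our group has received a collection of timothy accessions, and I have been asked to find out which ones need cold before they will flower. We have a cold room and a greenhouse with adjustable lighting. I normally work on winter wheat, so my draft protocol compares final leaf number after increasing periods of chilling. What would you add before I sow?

Make heading your main measurement. Unlike wheat, timothy can respond strongly to cold with hardly any drop in leaf number, so your draft would miss responsive accessions.

Give vegetative plants 0, 2, 10, 12 or 15 weeks of short days at 4–6 °C, timed to finish together. Then set the greenhouse to 15–20 °C and 16 h days. Reserve 20 h for an extra treatment, since such long days can replace cold in northern material.

For about 100 days, note when each plant heads and which never do. Sort tillers into vegetative, elongating and generative, opening uncertain tips because a jointed stem can still have a vegetative apex. Work out the generative percentage for main and side tillers separately.

An accession is cold-requiring if it heads only after chilling, facultative if chilling makes heading earlier or fuller, and unresponsive if it heads just as well without. Report the daylength with every verdict. The supporting evidence is modest, so include known northern and southern lines and run the experiment twice.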